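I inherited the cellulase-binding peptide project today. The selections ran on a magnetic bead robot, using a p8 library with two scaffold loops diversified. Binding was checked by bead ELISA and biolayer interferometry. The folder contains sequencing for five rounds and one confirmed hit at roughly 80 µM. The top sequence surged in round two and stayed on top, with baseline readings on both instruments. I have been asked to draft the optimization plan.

Repeated avid capture can enrich binders too weak for direct assays, and that applies to interferometry just as to SPR. Choosing by signal alone might lose my best parent, so I'll keep both clones.

The top sequence remains unproven. I'll challenge its phage with the confirmed peptide, then select its single-site NNK mutants, cysteines preserved, for two rounds. Identical recovery and sequence preferences on empty beads would rule it out.

If it survives, I'll freeze the selected loops and randomize each remaining loop on p8. Only improved clones go onto p3, where avidity won't protect them.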